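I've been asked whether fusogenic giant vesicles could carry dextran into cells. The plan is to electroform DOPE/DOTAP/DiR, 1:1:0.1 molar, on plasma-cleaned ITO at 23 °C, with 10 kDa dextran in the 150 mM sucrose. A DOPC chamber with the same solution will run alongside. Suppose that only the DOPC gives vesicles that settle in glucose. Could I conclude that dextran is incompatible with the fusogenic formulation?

First I should ask whether that formulation would work with no cargo. Its conditions are borrowed from a simpler material, and its tracer is present in bulk. At such levels a tracer helps to decide how molecules pack, and a mixture can be perfectly fluid without forming the separate sheets that swelling requires.

My DiR comes to about 5 mol%. DOPE/DOTAP alone stays lamellar from 4 to 60 °C, but with that much dye its bilayers can become connected by 20 °C. This is probably why it yields essentially no usable vesicles at room temperature, plasma treatment or not. So I'd expect an empty dish with or without dextran, and I would be blaming the cargo unfairly. The DOPC would show only that the rig works.

I need to swell where the whole mixture, dye included, is lamellar. I'll hold the chamber at 3 ± 1 °C for three hours, raising the amplitude from our DOPC setting over successive cold runs until plain sucrose gives vesicles. Then I'll run cold chambers with and without dextran, and count what has settled after 30 minutes in matched glucose at 20 °C. I'll implicate dextran only if it repeatedly lowers that count.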